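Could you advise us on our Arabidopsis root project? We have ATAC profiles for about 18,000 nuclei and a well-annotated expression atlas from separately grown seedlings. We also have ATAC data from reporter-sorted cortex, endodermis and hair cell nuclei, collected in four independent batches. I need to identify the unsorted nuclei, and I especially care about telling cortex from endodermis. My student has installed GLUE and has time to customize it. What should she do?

Have her run GLUE without labels, then name each ATAC nucleus by polling its 30 closest atlas cells. She should resist building an atlas-label classifier into training. That may separate cortex from endodermis in RNA, yet it generally makes GLUE's ATAC assignments worse, shared types included. This expectation comes from mammalian tissues, so your sorted nuclei can check it. Compare both versions using matching seeds, tuning the classifier's weight on two batches and measuring average per-type recall on the other two. Switch only if supervision wins by more than reruns differ.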